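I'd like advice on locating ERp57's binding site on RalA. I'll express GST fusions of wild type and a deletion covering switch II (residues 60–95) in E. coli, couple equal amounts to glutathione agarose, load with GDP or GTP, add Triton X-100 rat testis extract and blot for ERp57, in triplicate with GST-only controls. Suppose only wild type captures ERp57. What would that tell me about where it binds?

A deletion locates a binding site only if the remaining protein keeps its structure, so the first question is what residues 60–95 do in RalA. They include switch II, but also strand material from the central beta sheet on either side of it, and the DTAGQ motif at about residues 68–72, which helps organise magnesium and the gamma phosphate. Removing these 36 residues takes out roughly a fifth of the G domain, including part of its core.

The mutant is therefore very likely to be misfolded and unable to load nucleotide normally. That would disturb switch I and distant surfaces too, enough to abolish binding almost wherever ERp57 makes contact. Equal coupling does not exclude this, because GST can fold and bind glutathione while carrying a damaged partner. GST-only beads control for binding to the tag, and adding GDP or GTP does not show that either was bound.

A separate limitation is that testis extract could supply a bridging protein. This is less compelling than the folding problem, but a claim of direct contact would need binding with purified ERp57.

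Capture by wild type alone would thus show that ERp57 associates with intact RalA, but would not locate the site, since the same result is expected whether or not it touches switch II. A GDP or GTP preference in wild type would be more informative, implicating the switch regions without distinguishing them. For mapping, use single substitutions of exposed switch II residues, with switch I and distant surface substitutions for comparison. Check each for nucleotide binding, thermal stability and binding to a partner that does not depend on the altered residue. A cluster of substitutions that removes ERp57 binding while preserving those properties would support a contact site.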